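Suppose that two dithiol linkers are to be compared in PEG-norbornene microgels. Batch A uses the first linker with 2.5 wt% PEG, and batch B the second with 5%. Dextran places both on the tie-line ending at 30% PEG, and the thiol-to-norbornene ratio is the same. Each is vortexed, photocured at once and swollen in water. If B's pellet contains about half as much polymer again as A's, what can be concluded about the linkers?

Begin by asking why the batches are thought comparable. They are matched in the composition they would reach at rest, but are gelled without resting. When a process outruns equilibration, differences in starting proportions that would otherwise disappear can survive into the product.

On paper, both sets of droplets contain 30% PEG, and B merely has a greater volume of them. A denser pellet would then suggest that the second linker makes a network that swells less. In practice, vortexing appears to homogenize the phases partly, so B probably gels from a richer solution. The linker would receive credit for the extra PEG.

Under these conditions, pellet polymer content increases roughly linearly with overall PEG even along a single tie-line. The increase is less than proportional, and doubling PEG could account for the whole supposed difference. Nothing can yet be concluded about the linkers.

To compare them, use identical overall PEG and dextran, and the same short time from mixer to lamp. Better still, run each linker at 2.2, 3.5 and 5.3% PEG. Wash, swell and pack the pellets identically, and divide the thermogravimetric loss at about 350–425 °C by wet mass. Fit a line with an intercept for each linker, and compare the lines at equal overall PEG.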